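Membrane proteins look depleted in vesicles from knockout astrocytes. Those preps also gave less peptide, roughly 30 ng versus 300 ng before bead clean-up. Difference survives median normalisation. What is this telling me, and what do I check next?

My best bet is an input artefact, so you can't yet attribute this to the knockout. At 30 ng, beads and plastic take a larger share of the sample, and hydrophobic peptides tend to suffer most. Membrane proteins with few detectable peptides also drop below the detection limit sooner. Median normalisation corrects an overall shift, so both effects survive it.

The quickest test is to take one control digest and put 300 ng and 30 ng through the clean-up in triplicate. Also dilute some of the cleaned 300 ng material tenfold, and inject equal volumes of everything. If only the samples cleaned at 30 ng resemble the knockout, clean-up loss is responsible. If the dilution does too, the cause is low-load measurement or adsorption in the vial. If neither does, input is unlikely to explain it.

Meanwhile, plot your existing peptide fold changes against retention time and control intensity, without imputation. Depletion among late eluters suggests adsorption, while depletion among weak signals suggests detection limits. A real change should also show in a protein's strong, hydrophilic peptides.

The next possibility is that knockout cells yield fewer vesicles, leaving proportionally more soluble background. Check whether albumin and apolipoproteins rise as CD9, CD81, syntenin and ALIX fall together, and compare particle counts per viable cell alongside a medium-only preparation. Altered cargo sorting becomes convincing if particular membrane proteins fall while those vesicle markers hold steady.

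For the repeat, match protein input before digestion, pooling knockout medium or scaling the controls down, with at least three independent cultures each. Use low-binding tubes, include about 0.015% dodecyl maltoside during digestion and elution, and avoid drying.

If the beads are responsible, clean up at the protein stage instead. Alternatively, with carboxylate beads and a trap column, add 0.01 to 0.1% polyethylene glycol (mixed PEG 200 to 8000) before binding, equally in both groups. It improves recovery of hydrophobic peptides, probably by limiting adsorption, and mostly washes away. The benefit for vesicle digests is uncertain, so try it in your 30 ng test first. Don't substitute SDS, which clears less reliably at low input and can sharply reduce identifications.

Confirm two or three surviving candidates by immunoblot or immunoassay at equal particle numbers, which bypasses peptide handling altogether.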